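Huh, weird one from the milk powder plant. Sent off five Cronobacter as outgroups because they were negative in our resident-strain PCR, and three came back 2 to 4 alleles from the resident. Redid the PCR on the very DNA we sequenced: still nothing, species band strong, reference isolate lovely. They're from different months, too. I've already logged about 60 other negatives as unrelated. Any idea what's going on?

My best bet is that a branch of your resident strain has lost the PCR target. Strain-specific markers often sit on plasmids, prophages or between insertion sequences, and can disappear without changing the cgMLST profile. At 2 to 4 alleles, treat those three as resident, and the different months suggest the variant is persisting or the loss keeps happening.

The quickest check is to map their reads to the target and its flanks in the resident genome, since assemblies can drop such regions. No coverage means loss. If it's there, look for primer-site mismatches or an insertion within the amplicon. If it's perfectly intact, suspect a sample or data mix-up at sequencing, and recheck the identities from fresh cultures.

Relabel the 60 as unresolved for now, and tell the plant's quality team, since the resident may be in places they think are free of it. Three out of five is too few to extrapolate from, but you could have missed plenty.

Sequence all 60 if you can afford it. Otherwise, for a lost or altered target, redesign around a stable chromosomal marker or lineage-specific core SNP. Validate it on the three, your known positives and unrelated plant isolates, then rescreen all 60. Keep positives as candidates, but log a negative as unrelated only once it types as something else, such as another species or clonal complex, and sequence those left unassigned. Plot the variants by location and date too, because they may have their own harbourage site.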